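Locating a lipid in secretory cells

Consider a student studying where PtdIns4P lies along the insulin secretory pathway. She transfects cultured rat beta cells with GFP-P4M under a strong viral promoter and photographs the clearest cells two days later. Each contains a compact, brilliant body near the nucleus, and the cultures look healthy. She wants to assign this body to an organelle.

An expressed lipid probe can rearrange the membranes it reports. In Toxoplasma, high P4M levels gather granule cargo into a clump of undersized vesicles that resembles the Golgi without slowing growth. Position and health therefore cannot authenticate a spot.

Whether beta cells respond similarly requires testing. Immunostain their cargo, insulin, and compare its distribution with that in probe-free cultures. Additional clumping points to a probe-made structure. Locate the native lipid using faint expression or a lower-affinity reporter such as GOLPH3, accepting only expression levels that leave insulin staining unchanged.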